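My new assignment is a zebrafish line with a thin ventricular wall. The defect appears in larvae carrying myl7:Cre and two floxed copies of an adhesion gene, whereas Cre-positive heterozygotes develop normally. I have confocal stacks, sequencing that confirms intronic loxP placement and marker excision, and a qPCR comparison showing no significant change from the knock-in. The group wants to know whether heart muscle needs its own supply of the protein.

Before anything else, I must look at protein and wall thickness in homozygous larvae that never had Cre. Those fish could already be close to null. Even a tidy intronic insertion might spoil RNA processing while leaving our amplicon intact. A fault in blood vessels or elsewhere could then thin the ventricle, and my stacks would look just the same. I have no good estimate of that risk in fish.

I'll incross heterozygotes from a Cre-free tank, checking whether homozygotes make up 25% and sampling earlier if they don't. Wild types, Cre-free homozygotes and both existing groups will be imaged at one stage. Neighboring sections, taken before the wall deteriorates, will get an RNA probe and an antibody checked against the gene's duplicate. RNA without protein in Cre-free homozygotes would implicate the knock-in. Known null defects outside the heart would suggest it fails widely.

Only normal protein and anatomy would let me assign the whole defect to the myl7 lineage. With intermediate thinning, I can assign just the excess. With equal thinning, I'll need cardiac rescue or a redesigned allele.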